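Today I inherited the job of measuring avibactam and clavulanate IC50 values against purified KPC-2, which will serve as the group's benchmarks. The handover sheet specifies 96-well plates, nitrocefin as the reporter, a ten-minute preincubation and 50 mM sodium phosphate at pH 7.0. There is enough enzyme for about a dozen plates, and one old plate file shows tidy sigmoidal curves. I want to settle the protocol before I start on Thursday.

I can't keep that buffer. Phosphate is itself a competitive KPC-2 inhibitor, and 50 mM is about seven times its Ki of 7 mM. It would shield the active site and make both drugs look severalfold weaker, with the sigmoids as tidy as ever.

I'll use 10 mM HEPES plus 150 mM NaCl at pH 7.0 instead. First I'll spend a plate on nitrocefin saturation curves across 10 to 100 mM buffer, with NaCl evening out the ionic strength. If Km drifts upward and kcat stays put, I'll know the buffer competes and must stay dilute.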